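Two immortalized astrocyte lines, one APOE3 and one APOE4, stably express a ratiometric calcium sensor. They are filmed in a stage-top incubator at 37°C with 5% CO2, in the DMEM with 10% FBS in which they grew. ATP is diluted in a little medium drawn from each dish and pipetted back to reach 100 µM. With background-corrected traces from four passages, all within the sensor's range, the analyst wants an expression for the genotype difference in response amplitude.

These cells never leave their complete growth medium, which simplifies the derivation.

Each trace gives an amplitude A = peak ratio − resting ratio. Let A3 and A4 be the mean amplitudes in serum. A few minutes without serum or its lipoproteins can add an increment W to APOE3 alone, so the measured difference is D = A4 − (A3 + W). In plain saline, W can cancel the whole gap.

Here both bath and stimulus contain serum, so W = 0 and D = A4 − A3. Calculate this ordinary difference for each passage and report its mean and confidence interval.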